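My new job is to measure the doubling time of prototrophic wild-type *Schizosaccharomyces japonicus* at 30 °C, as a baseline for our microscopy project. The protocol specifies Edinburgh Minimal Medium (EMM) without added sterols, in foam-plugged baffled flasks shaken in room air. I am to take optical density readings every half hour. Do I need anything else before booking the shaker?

EMM does need checking when this yeast is grown without oxygen. It can then reach nearly aerobic rates at 37 °C without added sterols, but laboratories disagree, and some see no growth. For that work, I would test it after an anaerobic preculture, with yeast extract plus supplements in reserve.

My flasks, though, will be shaking in air, and the failure concerns only anaerobic cultures. I'll grow an overnight starter in EMM, dilute it into replicate flasks of EMM, and calculate the doubling time from the exponential part of each curve.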